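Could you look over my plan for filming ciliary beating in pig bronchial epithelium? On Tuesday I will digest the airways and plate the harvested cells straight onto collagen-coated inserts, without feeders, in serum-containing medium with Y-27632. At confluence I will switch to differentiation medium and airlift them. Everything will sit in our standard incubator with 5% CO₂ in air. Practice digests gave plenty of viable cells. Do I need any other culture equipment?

Your standard incubator will do. Oxygen control matters when these cells undergo long feeder-free expansion, because about thirty passages in room air leave them prone to falling apart during differentiation. Yours go directly from tissue to insert, so they have no such history. Proceed as planned, feeding from below after confluence and differentiating at ambient oxygen, which suits cilia formation. Allow at least three weeks, confirm that the layer is intact, and film at a steady temperature, since beat frequency depends on it.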